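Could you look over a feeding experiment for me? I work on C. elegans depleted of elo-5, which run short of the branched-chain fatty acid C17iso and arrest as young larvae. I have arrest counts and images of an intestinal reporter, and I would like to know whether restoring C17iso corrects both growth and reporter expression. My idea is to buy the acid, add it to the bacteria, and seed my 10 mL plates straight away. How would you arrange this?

I would change your purchase to C17iso methyl ester. A free fatty acid added to the food at the last moment can fail to rescue even when its absence causes the defect. You could end up deciding that your reporter ignores C17iso when the worms simply received too little. A sodium salt is unlikely to help, since buffer makes it the same species as the acid.

Start at 100 µM, a workable concentration for this ester, and calculate it over all 10 mL of agar. If you prepare a 100 mM ethanol stock, check that it has dissolved fully, then stir 10 µL into each plate's bacteria and seed immediately. Put 10 µL of ethanol into the control food. Score growth and fluorescence together, and titrate, because they may need different doses.

The case for esters is clearest for arachidonate in dauer assays, so I cannot promise the same gap for C17iso. Matched plates with 100 µM free acid would tell you. If neither form helps, wash the worms and measure their C17iso before drawing a biological conclusion.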